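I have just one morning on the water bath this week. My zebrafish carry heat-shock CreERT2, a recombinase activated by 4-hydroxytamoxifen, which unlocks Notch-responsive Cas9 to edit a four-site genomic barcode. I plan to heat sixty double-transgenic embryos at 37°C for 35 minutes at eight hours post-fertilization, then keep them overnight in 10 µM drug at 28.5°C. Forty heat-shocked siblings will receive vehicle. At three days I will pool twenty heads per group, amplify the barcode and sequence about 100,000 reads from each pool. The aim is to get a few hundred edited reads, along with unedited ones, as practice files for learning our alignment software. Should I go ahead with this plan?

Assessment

A few hundred edited reads out of 100,000 is about 0.3%, so we need only a small fraction of the barcodes in the treated heads to be cut and repaired imperfectly.

The first question is whether induction could fall short of that. Thirty-five minutes at 37°C is an ordinary zebrafish heat shock, embryos respond well by eight hours, and 10 µM 4-hydroxytamoxifen is a standard dose. The overnight exposure covers the hours when CreERT2 protein is present. Recombination may be mosaic, but it is permanent, and Notch is widely active in the developing brain, leaving Cas9 about two days to work. If, purely for illustration, a fifth of cells recombined, a fifth of those activated Cas9 and a quarter of those were edited, we would have 1% editing, or about 1,000 reads.

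Next, sampling could lose rare edits. However, twenty heads contain hundreds of thousands of cells, so even 0.3% represents many hundreds of edited templates or more. Pooling also cushions us against a few poorly responding embryos, and starting with sixty leaves ample room for losses from heat or drug. Deletions that remove a primer site would go unseen, while shorter amplicons would be favoured in PCR. Those biases distort frequencies, but we are not trying to measure frequencies.

Finally, CreERT2 can leak without drug, and Cas9 may have some background expression, so the vehicle pool could contain edits too. That would matter if we wanted to say when or where Notch was active. For learning alignment, an insertion or deletion is equally useful however it arose. Nor are we likely to run out of unedited reads, since many cells will never complete all the activation steps, and the vehicle pool provides a second supply.

We are very likely to get both kinds of read in useful numbers, and none of these concerns threatens the practice files. Go ahead as planned on your water bath morning.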